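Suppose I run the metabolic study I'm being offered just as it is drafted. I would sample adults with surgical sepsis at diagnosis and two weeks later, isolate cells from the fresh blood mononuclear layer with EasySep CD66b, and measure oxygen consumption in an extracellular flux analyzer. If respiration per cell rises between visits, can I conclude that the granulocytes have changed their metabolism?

Ordinarily I'd plate equal numbers of CD66b⁺ cells, but that doesn't guarantee equal numbers of granulocytes. In surgical sepsis, this isolation also collects CD66b-low CD14⁺ monocytic cells, so a change in their proportion could shift respiration. I'll stain products from both visits for CD14 alongside CD66b. If the monocytic share could affect oxygen consumption, I'll report both shares and ascribe the readings to the combined population. To isolate the granulocyte response, I'll try a CD66b-high CD14⁻ sort, adopting it only if composition, recovery and activation prove acceptable.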